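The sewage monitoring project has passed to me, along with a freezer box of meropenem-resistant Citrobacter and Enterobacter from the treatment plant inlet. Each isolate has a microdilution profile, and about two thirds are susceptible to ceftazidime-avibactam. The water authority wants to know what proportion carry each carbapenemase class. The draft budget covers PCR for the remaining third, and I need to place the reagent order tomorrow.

I need enough reagent to test the whole box, including for NDM, VIM and IMP. Selecting by ceftazidime-avibactam resistance could undercount class B, since some active metallo-β-lactamase producers look susceptible at the zinc levels of ordinary broth. I cannot borrow a correction factor either, as the missed share in Enterobacterales runs from none to roughly a quarter. I will calculate ours as susceptible carriers divided by all carriers. Those susceptible carriers then get carbapenem inactivation testing with and without EDTA, because a broken gene would also explain their profile.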